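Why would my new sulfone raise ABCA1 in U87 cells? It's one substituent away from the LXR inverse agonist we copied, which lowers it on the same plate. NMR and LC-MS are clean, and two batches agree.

Most likely you've turned the inverse agonist into a partial agonist. One substituent can do that at LXR, because small changes near helix 12 shift which cofactors bind. The biphenyl sulfones include both activators and suppressors of ABCA1, so neither the scaffold nor the parent's label tells you the direction. With two clean batches and the parent behaving on the same plate, I'd treat the result as real.

The quickest test is a full dose response, say 1 nM to 10 µM, alone and against a near-EC80 concentration of GW3965 or T0901317. A partial agonist will raise ABCA1 alone but pull the agonist response down to its own plateau, whereas a full agonist will approach the reference maximum. Also check whether adding the parent shifts the sulfone's curve to the right, as expected if they share a pocket. Read ABCA1, ABCG1 and SREBP-1c at about 6 and 24 hours, with matched DMSO and a viability measurement. If you use a nanoluciferase reporter, confirm any rise above 1 µM by qPCR, as some LXR ligands give false signals there.

If you can, run SRC1 coactivator and NCoR peptide recruitment assays with both compounds, starting with LXRβ, the main isoform in U87. I'd expect the sulfone to recruit SRC1 and the parent barely to do so. NCoR alone won't tell you the direction, because a suppressor such as SR9238 can displace it just as agonists do. Take efficacy from the cells, since full recruitment can accompany partial induction. Test LXRα too, as the switch can differ between isoforms.

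The less likely explanation is an indirect effect, such as RXR activation or altered sterol metabolism supplying endogenous agonists. Suspect this if induction appears only late or well above the concentrations that engage LXR. HMGCR and LDLR mRNA will flag sterol changes, and an RXR reporter checks the other route. If things remain unclear, knock down both LXRs and see whether induction survives.

If you need an inverse agonist, return to the parent's group at that position and put the sulfone elsewhere, or make a few analogues varying size and polarity there. Screen them functionally in the cells you intend to use, since affinity won't reveal direction and U87 results may not carry over, and keep this compound as a useful matched comparator.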